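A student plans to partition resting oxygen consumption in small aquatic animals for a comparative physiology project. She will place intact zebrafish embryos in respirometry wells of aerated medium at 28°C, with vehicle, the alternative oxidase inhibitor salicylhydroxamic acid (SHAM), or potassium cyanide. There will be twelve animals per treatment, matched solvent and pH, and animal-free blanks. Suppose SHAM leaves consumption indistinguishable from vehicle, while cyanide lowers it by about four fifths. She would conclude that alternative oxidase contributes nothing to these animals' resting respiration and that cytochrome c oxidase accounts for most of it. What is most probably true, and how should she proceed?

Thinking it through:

A negative inhibitor result first raises the question of whether the compound reached its target. SHAM must cross the chorion and the embryo's tissues, so poor entry could mimic an absent effect. In organisms with both oxidases, electrons can also shift to the cytochrome pathway when alternative oxidase is blocked, leaving total oxygen consumption unchanged despite real activity beforehand.

Both concerns require the enzyme to be present. Alternative oxidase occurs in plants, fungi and many invertebrates, but vertebrates, including zebrafish, lack the gene. There is consequently no hidden activity for poor uptake or rerouting to conceal. An unchanged rate in SHAM is the expected result, and also suggests that the dose has no large side effect on respiration.

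Cyanide enters readily as hydrogen cyanide and inhibits cytochrome c oxidase. Some can escape from the medium as gas, but that would weaken inhibition and understate the enzyme's share. Cyanide affects other enzymes too, yet none plausibly consumes four fifths of an embryo's oxygen. The remaining fifth can reasonably reflect other oxidases and oxygenases together with incomplete inhibition, and needs no alternative respiratory pathway. The blanks account for consumption by the medium and apparatus, matched pH and solvent cover the main treatment artefacts, and twelve animals per group should readily resolve so large a fall.

Her conclusion is almost certainly correct, and she should proceed as planned. In the report, the zero contribution of alternative oxidase should rest on its absence from vertebrates, with the SHAM result described as consistent with that, and four fifths should be given as the cyanide-sensitive share of resting consumption.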